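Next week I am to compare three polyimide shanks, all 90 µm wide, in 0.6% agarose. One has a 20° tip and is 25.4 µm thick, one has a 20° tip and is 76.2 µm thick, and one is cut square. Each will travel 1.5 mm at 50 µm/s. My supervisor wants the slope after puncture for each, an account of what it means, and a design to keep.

It would be easy to call each slope friction per millimetre of shaft. But a square end opens a conical crack and buries less shaft while reaching something like ten times a sharp tip's force. The thin 20° design cuts straight with an almost flat trace. The thick one gives either crack shape, so I mustn't average its runs blindly.

Other labs don't all get the same results, which means I need to see ours. I'll run each shank in and out several times in fresh gel. Then I'll repeat on camera with DiI, 2 mg/mL in ethanol, and pair each slope with its crack. If the dye shifts the forces, I can't use those pictures.

Where withdrawal takes a real tug, or force grows with no cone, I'll try lubricant and film again, since lubrication might alter the crack too. An easy withdrawal won't rule out friction during entry, and a cone won't tell me what carries the load.

I'll report slopes by crack shape and keep the thin 20° shank if it cuts straight without buckling.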